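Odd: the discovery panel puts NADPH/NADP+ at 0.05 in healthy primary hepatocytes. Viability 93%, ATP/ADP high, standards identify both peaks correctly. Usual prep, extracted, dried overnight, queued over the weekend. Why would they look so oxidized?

Most likely the NADPH was lost during preparation. Hepatocytes normally hold more NADPH than NADP+, but it oxidizes and degrades during overnight drying and a weekend in the autosampler, especially in acid. ATP survives this much better, and your standards establish identity without testing recovery.

Extract fresh cells in ice-cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, which stops enzymatic interconversion. After about three minutes on ice, neutralize with roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Spin, skip drying and inject the same day from a 4 °C autosampler. If you must wait, hold extracts briefly at −80 °C.

The quickest test is to split one extract, injecting half immediately and putting half through your usual routine. Carry an NADPH-only standard through both, as any NADP+ appearing there reveals oxidation.

If the fresh extract also reads low, check whether the panel reports raw peak area ratios. The two compounds respond differently, and NADPH can stick to metal surfaces, so calibrate each with fresh standards in matrix. Then look at harvesting, since washing and pelleting can shift the ratio. Aspirate and quench directly on the plate.

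Should LC-MS remain troublesome, use an enzymatic cycling assay with separate acid and base treatments. I wouldn't interpret the 0.05 biologically or try to rescue those extracts.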